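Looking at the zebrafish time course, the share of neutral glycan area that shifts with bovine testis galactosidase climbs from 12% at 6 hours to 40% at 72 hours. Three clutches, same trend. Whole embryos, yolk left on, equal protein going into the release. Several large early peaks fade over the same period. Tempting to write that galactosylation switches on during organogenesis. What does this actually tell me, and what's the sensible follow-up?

It tells you that a growing share of the neutral pool is sensitive to that enzyme, which doesn't yet show that galactosylation switches on. Early zebrafish embryos already carry heavily galactosylated glycans, including Lewis x antennae with an extra beta1-4 galactose cap that resists the testis enzyme. Your large early peaks may well be these. The cap also blocks alpha1-3,4 fucosidase, so pretreating with that won't reveal them.

My favored explanation is that maternal yolk glycoproteins are being consumed while embryonic tissue contributes more conventional, digestible glycans. Equal protein loading doesn't correct for that, and percentages can rise simply because other peaks disappear. Changes in sialylation could also move glycans into or out of the neutral pool.

I'd repeat 6, 24, 48 and 72 hours with deyolked embryos, analyzing the yolk separately and including unfertilized eggs as the maternal reference. Add an internal standard and report amounts per embryo. Identify the fading peaks by MS/MS, looking for an antenna fragment with two hexoses, HexNAc and fucose. Compare your current digest with one using sialidase and Streptococcus pneumoniae beta1-4 galactosidase, then almond fucosidase, then galactosidase again. The pneumococcal enzyme may not cleave the cap, so test it on a known Galbeta1-4Gal glycan and count unidentified resistant peaks as unresolved. If galactosylated glycans, including capped ones, rise relative to total glycans in the deyolked tissue, you have a case for developmental regulation.

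For now, you can write that "the proportion of neutral glycans susceptible to bovine testis beta-galactosidase increased from 12% to 40% between 6 and 72 hours."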